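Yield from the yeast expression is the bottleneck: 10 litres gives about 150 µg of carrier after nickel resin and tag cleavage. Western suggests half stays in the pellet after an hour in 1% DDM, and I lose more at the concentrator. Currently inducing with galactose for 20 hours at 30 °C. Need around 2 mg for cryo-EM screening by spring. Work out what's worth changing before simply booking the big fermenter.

I'd fix extraction and concentration first, while testing cooler induction in small cultures. At 15 µg per litre, you would need about 130 litres. Recovering most of the pellet and concentrator losses might give two to threefold, so you will probably still need better expression and some scale-up.

1. Track the losses in one prep, blotting equivalent fractions of membranes, extract, pellet, nickel flow-through, cleaved product and concentrate. Poor binding or cleavage may be costing you as well.
2. Compare 20, 25 and 30 °C in 50 mL cultures, harvesting at 4, 8 and 20 hours. Your long, warm induction may be producing misfolded carrier, so score what is extractable. Make sure glucose is exhausted before adding galactose, or preculture in lactate or raffinose.
3. Compare 1% and 2% DDM with 1 to 2% LMNG, at about 5 mg/mL membrane protein for an hour at 4 °C. If nothing extracts more, the pellet is probably aggregated and expression is the thing to fix. Avoid chasing it with harsh detergents.
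4. Stabilise the protein with a known inhibitor from solubilisation onwards and, for a mitochondrial carrier, about 0.1 mg/mL cardiolipin in the purification buffers. A thermal shift assay will identify the best combination.
5. Concentrate less by cleaving on a small resin bed in minimal volume. Use a 50 kDa regenerated cellulose device in short spins, mixing between them. Protein in the filtrate calls for a lower cutoff, while precipitate points to instability.

Allow about a month, then confirm the best conditions at 10 litres, checking for a clean size-exclusion peak. If you reach 0.5 mg, four preps or one 50 litre run will do. If you remain below 0.3 mg, book the fermenter and try another orthologue or a protease-deficient strain in parallel.

You can also start screening much sooner. At 3 µL per grid and 3 mg/mL, 100 µg makes about ten grids.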